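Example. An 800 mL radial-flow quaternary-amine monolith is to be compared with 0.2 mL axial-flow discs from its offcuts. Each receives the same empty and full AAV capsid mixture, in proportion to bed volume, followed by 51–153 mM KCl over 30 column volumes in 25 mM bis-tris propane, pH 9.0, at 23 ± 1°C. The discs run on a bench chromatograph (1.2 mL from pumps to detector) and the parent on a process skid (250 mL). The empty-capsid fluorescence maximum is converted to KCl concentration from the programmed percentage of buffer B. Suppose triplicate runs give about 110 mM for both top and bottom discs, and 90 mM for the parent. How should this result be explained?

Your fluorescence detector reports when capsids arrive, while the programmed percentage of B describes what the pumps are mixing at that moment. The liquid carrying those capsids was mixed earlier, so even identical materials would appear different on systems with different relative delays.

Your gradient rises by 102 mM over 30 column volumes, or 3.4 mM per column volume. On the bench, 1.2 mL is six disc volumes, which inflates the reading by 20.4 mM. On the skid, 250 mL is only 0.31 column volumes, or about 1.1 mM. Subtracting these gives 89.6 mM for the discs and 88.9 mM for the parent.

Radial flow or a different ligand density could also shift the peak, but less than 1 mM remains for them to explain. Liquid held in the bed adds a similar small offset at both scales.

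The 20 mM gap is therefore almost entirely gradient delay, and both formats elute empty capsids at about 89 mM. On this measure, the discs represent the parent well. Correct each run for its delay, or use calibrated outlet conductivity aligned with the fluorescence trace, and the peaks should coincide.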